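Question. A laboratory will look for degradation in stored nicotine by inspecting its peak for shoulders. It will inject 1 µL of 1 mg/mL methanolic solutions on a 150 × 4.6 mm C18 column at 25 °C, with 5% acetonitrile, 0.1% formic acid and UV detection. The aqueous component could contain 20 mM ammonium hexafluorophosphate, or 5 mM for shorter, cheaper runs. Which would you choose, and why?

Model answer. The cheaper option thins out the ingredient responsible for retention, while the sample enters in a solvent unlike the eluent. A separation run that way can retain adequately and still lose reproducibility of shape. Local disturbance of the retaining equilibrium is one possible explanation, but the cause is unsettled.

Here hexafluorophosphate supplies the retention, and methanol is the unlike solvent. Since shape is the evidence being sought, an injection artefact could be reported as degradation.

I would choose 20 mM, which tolerates 1 µL of methanol. At 5 mM the same injection, though under 0.1% of the void volume, can distort nicotine differently from run to run. Where possible I would also dissolve the samples in mobile phase, and if held to low salt and methanol I would inject 0.5 µL. Six overlaid injections of fresh nicotine should agree in shape before any stored sample is judged.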